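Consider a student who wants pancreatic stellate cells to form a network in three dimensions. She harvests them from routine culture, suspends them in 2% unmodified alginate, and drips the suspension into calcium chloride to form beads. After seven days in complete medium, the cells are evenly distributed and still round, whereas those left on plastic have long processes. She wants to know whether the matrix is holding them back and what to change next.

The interpretation of round cells depends partly on how the gel was set. When GelMA is cured with LAP and 405 nm light, stellate cells can be fatally injured, most likely by radicals. In that setting, roundness may signal death, and two hours in 5 mM N-acetylcysteine, washed out before embedding, improves survival.

These beads, however, set when calcium ions bridge the alginate chains. The reaction produces no radicals, so antioxidant pretreatment is unnecessary and the student can keep harvesting as before.

Her matrix explanation is the sensible one. Unmodified alginate lacks sites for integrin attachment, and mammalian proteases cannot cut it. Healthy cells therefore have little to grip and little room to extend into.

After the routine live/dead check appropriate to any encapsulation, she should move the cells to an adhesive, degradable matrix, such as neutralized collagen I set at 37 °C. She can seed both materials at the same density and compare processes and cell contacts over a week. Any claim about activation would also require markers such as ACTA2.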